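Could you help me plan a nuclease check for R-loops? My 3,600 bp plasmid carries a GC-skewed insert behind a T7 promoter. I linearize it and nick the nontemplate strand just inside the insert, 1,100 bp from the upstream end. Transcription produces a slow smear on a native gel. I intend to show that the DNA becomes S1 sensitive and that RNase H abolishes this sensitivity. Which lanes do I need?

Your smear arises when RNA pairs with the template and displaces the other strand. At a nick, that strand has a free end and often folds on itself, apparently into ordinary hairpins. Removing the RNA can then uncover a template gap, so RNase H may increase S1 cleavage.

Predict folding of the nontemplate strand beyond the nick, and confirm near-complete nicking. Choose an S1 dose that barely cuts nicked, untranscribed DNA. Treat nicked and unnicked DNA, transcribed and untranscribed, with neither enzyme, each alone, and both. Add the two together, because gaps may close during a delay.

S1 alone should mainly remove the slow smear. With both enzymes, nicked, transcribed DNA should give a sharp 1,100 bp band. Hybrids of 100–200 nucleotides put the other product at 3,600 − 1,100 − hybrid length, a smear around 2,300–2,400 bp. Much DNA will stay full length, and unnicked DNA should barely break.

Verify RNA removal separately through loss of the S9.6 supershift. The evidence comes from one GC-skewed region, so let these controls show whether yours behaves likewise.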